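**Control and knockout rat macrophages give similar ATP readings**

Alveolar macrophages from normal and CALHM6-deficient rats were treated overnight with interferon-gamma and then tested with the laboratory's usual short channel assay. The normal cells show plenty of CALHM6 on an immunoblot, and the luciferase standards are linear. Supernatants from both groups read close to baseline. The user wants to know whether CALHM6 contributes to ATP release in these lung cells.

**Likely cause.** Check whether the assay relies on EDTA or calcium-free buffer. Brief calcium removal opens CALHM1, but yields no detectable ATP release through CALHM6, even at high expression. CALHM6 probably remains within the cell until activation brings it to the surface, and a blot cannot tell you whether it has arrived.

**Remedy.** Collect ATP over several hours of stimulation.

1. Seed fresh, resting cells at about 150,000 per well in a 48-well plate. Keep densities equal, because cell contact may matter.
2. Use culture medium with its usual calcium and magnesium and no chelator.
3. Add poly(I:C) to 50 µg/ml, LPS to 100 ng/ml and ARL 67156 to 1 mM at the same time. The inhibitor protects slowly released ATP from breakdown.
4. Prepare unstimulated wells of each genotype with ARL 67156 alone.
5. Incubate at 37°C for three hours. Do not wash or refeed, as this throws away the accumulated ATP.
6. Read the supernatants by luciferase against nanomolar standards made in the same medium.
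7. Calculate dependent release as (stimulated − unstimulated normal cells) − (stimulated − unstimulated deficient cells).

**Verification.** Prepare for a small difference, on the order of 10 nM, that varies with volume and cell number. A little lysis can produce as much, so measure LDH release. Also confirm that spiked ATP survives the three hours, particularly if the medium contains serum.

**Cautions.** These conditions rest on limited mouse evidence and have not been optimized, so run a pilot time course in rat cells. Previously activated cells are also an untested starting point, and should still receive both stimuli during collection. A positive result shows dependence on CALHM6 without proving that ATP passes through its pore or that calcium is required. The opening trigger is unknown.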